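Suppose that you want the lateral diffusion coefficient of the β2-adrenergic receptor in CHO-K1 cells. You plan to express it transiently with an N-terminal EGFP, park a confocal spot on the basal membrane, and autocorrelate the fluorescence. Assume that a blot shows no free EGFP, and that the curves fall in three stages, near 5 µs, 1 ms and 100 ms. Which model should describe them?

Such curves contain motion from inside the cell, because the focus extends beyond the membrane. That motion produces the 1 ms decay, a fifth to a third of the diffusion amplitude, even when free EGFP is undetectable. Treating it as blinking leaves strong deviations in the weighted residuals, although adjusted R² hardly changes.

Fit slow 2D plus fast 3D diffusion, multiplied by microsecond photophysics:

G(τ) = (1/N) · [1 − T + T·exp(−τ/τT)] · [(1 − f)/(1 + τ/τslow) + f/((1 + τ/τfast)·√(1 + τ/(s²·τfast)))] + G∞

Here N is the apparent particle number, T the dark fraction, τT its relaxation time, f the fast share, s the calibrated axial-to-lateral ratio, and G∞ the offset.

On a few cells, open the pinhole from 50 to 100 µm at fixed power and confirm that τfast lengthens. Then focus toward the cytoplasm and confirm that f rises. Receptor on vesicles is a likely but unproven source, so name the confirmed component "fast intracellular diffusion". Calculate membrane mobility as D = w²/(4τslow), where w is the calibrated lateral focal radius.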